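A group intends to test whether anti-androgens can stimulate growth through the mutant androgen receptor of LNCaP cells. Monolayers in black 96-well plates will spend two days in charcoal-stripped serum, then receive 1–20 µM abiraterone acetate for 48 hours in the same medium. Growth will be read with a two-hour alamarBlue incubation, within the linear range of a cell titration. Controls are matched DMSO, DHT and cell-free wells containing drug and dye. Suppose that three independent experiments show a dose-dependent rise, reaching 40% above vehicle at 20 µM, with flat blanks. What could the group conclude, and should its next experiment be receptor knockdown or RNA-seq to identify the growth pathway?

The alamarBlue signal reports how much resazurin a well reduces in two hours, which depends on both the number of cells and the reducing activity of each. A 40% rise could be 40% more cells. It could equally be the same cells with more reductase activity or altered mitochondrial metabolism after two days with a lipophilic steroid. At 20 µM, effects outside the androgen receptor are quite plausible, and they could be dose-dependent and reproducible too.

Do the controls separate these readings? Flat cell-free wells exclude drug fluorescence and direct reduction of the dye, and matched DMSO excludes the solvent. The titration shows that signal tracks number in untreated cells, but cannot show that treated cells give the same signal apiece. DHT demonstrates responsiveness, although androgens increase metabolism and cell size as well as division. LNCaP cells also grow slowly in stripped serum, so gaining 40% over vehicle within 48 hours would be a substantial response. The mutant receptor's broad ligand tolerance makes agonism possible without establishing it.

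I next picture the knockdown abolishing the rise. That would look like confirmation, yet receptor-driven metabolism would disappear in just the same way. If the rise survived, I could not distinguish receptor-independent growth from a stress response or incomplete knockdown. RNA-seq would almost certainly yield altered pathways at this dose, whether or not a single extra cell had appeared. Both experiments would be interpreted through a growth effect that has not been measured.

For now, the group could conclude only that abiraterone acetate increases cell-dependent resazurin reduction per well. I would postpone both knockdown and sequencing, and repeat the dose series with vehicle and DHT, counting nuclei in the same wells after the dye reading. I would add the nuclear stain without washing, because LNCaP cells detach easily. If counts rise with the fluorescence, the growth effect is real and receptor knockdown should come next, with counts as its readout. If counts stay flat or fall, the drug has raised the signal per cell, and these data offer no growth pathway to pursue.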